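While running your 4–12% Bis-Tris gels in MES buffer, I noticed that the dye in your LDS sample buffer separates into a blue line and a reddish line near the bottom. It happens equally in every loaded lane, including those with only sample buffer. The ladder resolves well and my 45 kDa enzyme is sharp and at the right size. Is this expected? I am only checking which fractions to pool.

Yes, this is expected, and you can go ahead and pool your fractions. The LDS sample buffer contains two tracking dyes, Coomassie G-250 (blue) and phenol red, which migrate at slightly different rates and can separate near the bottom of the gel. That is why you see both lines in lanes containing only sample buffer. Your well-resolved ladder and sharp 45 kDa band show that the run worked properly.

Choose the fractions with a strong enzyme band and acceptably few contaminants, leaving out the edges of the peak if purity matters more than yield. There is no need to change anything for your next gel.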